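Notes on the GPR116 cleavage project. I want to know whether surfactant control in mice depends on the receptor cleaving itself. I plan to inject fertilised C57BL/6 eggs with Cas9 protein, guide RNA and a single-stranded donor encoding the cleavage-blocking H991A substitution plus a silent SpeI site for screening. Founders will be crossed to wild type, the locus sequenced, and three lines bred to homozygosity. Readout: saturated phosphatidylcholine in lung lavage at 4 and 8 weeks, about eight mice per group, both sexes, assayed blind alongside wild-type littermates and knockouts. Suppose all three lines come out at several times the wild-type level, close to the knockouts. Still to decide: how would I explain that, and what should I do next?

GPR116 restrains surfactant accumulation through Gq/11 signalling in alveolar type II cells. Cleavage allows its tethered agonist to be released from the GAIN domain, so an uncleavable receptor could be present yet silent.

The main alternative is that the edit reduces expression or ruins the protein. Mimicking a knockout would require a severe loss, since one functional allele is generally sufficient. H991A alters a catalytic residue outside the agonist and transmembrane bundle, and such substitutions often preserve surface delivery. Severe loss is therefore less likely, although three lines sharing the edit cannot exclude it. Off-target mutations are a much weaker explanation, given agreement among independent founders.

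The likeliest reading is that surfactant control requires self-cleavage, because the uncleaved receptor cannot deploy its agonist. The next step is to confirm normal transcript abundance and splicing, uncleaved protein on lung immunoblots, and surface localisation in type II cells. Those cells should then be challenged with synthetic agonist peptide, alongside wild-type and knockout cells. A preserved calcium or inositol phosphate response in H991A cells, absent in knockouts, would show a competent receptor lacking its normal activation step. Airway peptide delivery could then test whether bypassing cleavage lowers surfactant.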